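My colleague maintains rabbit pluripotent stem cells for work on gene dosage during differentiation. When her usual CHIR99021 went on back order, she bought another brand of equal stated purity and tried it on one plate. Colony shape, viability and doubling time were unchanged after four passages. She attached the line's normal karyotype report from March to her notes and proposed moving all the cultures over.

The March report describes cells that had never met this product, and her plate checks cannot reveal chromosome losses. Rat embryonic stem cells can become aneuploid at least twice as often after a few passages in a different brand of CHIR99021 while appearing healthy. That evidence is narrow and does not cover rabbits, but gene dosage work justifies checking directly.

She should freeze the unexposed stock now and obtain some original compound, even if that means waiting. She should then divide one karyotyped vial between the brands, hold everything else constant for three or more passages, and score about 55 coded, G-banded spreads per culture.

With p as the euploid fraction and n as the spreads scored, the loss is p_old − p_new, with a 95% margin of about 1.96 × √[p_old(1 − p_old)/n_old + p_new(1 − p_new)/n_new]. The brand is acceptable if euploidy meets her standard and the loss plus its margin stays below her tolerance. An ambiguous answer calls for more spreads. A failure means returning to the original brand and unexposed cells.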